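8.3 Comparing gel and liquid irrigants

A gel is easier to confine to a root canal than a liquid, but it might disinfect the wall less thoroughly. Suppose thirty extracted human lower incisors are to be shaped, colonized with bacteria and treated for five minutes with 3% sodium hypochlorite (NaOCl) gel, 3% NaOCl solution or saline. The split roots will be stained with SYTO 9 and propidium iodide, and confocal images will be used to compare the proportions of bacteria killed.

Red fluorescence in such specimens has two sources. Damaged bacteria supply some, and dentin exposed to NaOCl and EDTA supplies more, staining red even in roots that were never inoculated. An uncorrected red/total ratio combines the two and may overstate killing.

The chief precaution is to withhold NaOCl during shaping. Canals are flushed with saline between files, cleared of smear layer with sonically activated 17% EDTA, and rinsed with ultrapure water. They remain suitable for colonization.

Background also follows NaOCl applied solely as the treatment, although its size has not been established. Each group therefore includes uninfected roots, treated alike and imaged before and after staining at the same settings. The gel and the liquid need separate controls, since a difference in background would resemble a difference in efficacy.

In the absence of standard scoring criteria, the first approach to try is to estimate each group's background from its controls and exclude it. Compare gel with liquid on the remaining bacterial signal, and settle the comparison by culture where the two sources cannot be distinguished.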